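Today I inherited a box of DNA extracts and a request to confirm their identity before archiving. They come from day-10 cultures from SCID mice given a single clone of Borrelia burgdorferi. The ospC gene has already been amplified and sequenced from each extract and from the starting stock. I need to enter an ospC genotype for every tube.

Would I expect mixtures by this point? I would with the vmp expression locus of B. hermsii, where spontaneous gene conversion continues without antibodies and makes earlier harvest advisable. These tubes, however, contain B. burgdorferi, and I am typing ospC. It is a single-copy gene with no archive of silent cassettes feeding into it. Its expression can change, but that does not alter the genotype. I will check read quality as usual, align each sequence with the stock, enter the matching type and archive the tubes.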